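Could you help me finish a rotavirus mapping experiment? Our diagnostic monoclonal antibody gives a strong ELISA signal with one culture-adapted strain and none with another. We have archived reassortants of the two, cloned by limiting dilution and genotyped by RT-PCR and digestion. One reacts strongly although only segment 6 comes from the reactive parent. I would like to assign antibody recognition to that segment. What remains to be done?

Start with the aliquot you assayed. Sequence its eleven segments and those of your two parents, noting substitutions and checking raw reads for both alleles at several distinguishing positions. Dilution cloning can leave two populations that digests report as one, even at proportions Sanger sequencing can see, and a reactive minority could saturate your ELISA. A mutation could alter binding too. Next, isolate several new plaques, genotype them and repeat the ELISA, including independent and reciprocal reassortants from your archive. Call the assignment provisional until recognition tracks segment 6 in these verified clones.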